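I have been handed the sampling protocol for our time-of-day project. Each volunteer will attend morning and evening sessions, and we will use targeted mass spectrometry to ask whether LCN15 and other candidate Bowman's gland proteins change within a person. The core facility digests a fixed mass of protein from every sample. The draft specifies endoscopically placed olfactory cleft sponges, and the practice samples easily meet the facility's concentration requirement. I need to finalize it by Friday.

Since every digest gets the same protein mass, what I need is a large share of gland protein. A concentrated sample does not promise that, and neither does seeing the sponge in place. It probably picks up mainly respiratory mucus, whose peptides would crowd my runs.

Head-down lavage should give me about ten times the LCN15 per microgram, presumably because saline settles deep in the cleft. I will specify kneeling with the forehead on the floor, 1 mL of 37°C saline in one nostril, a one-minute hold, and collection on standing. Tubes will go straight into liquid nitrogen, then to −80°C. I cannot assume that an upright or larger rinse would do. I will ask the core about handling dilute samples and report each target per unit protein.

The support is narrow and concerns only LCN15, so I will pilot both methods in opposite nostrils. A ten-minute nostril sponge will supply respiratory mucus. For each target, I will divide its protein-normalized level by the respiratory value and choose the method with greater enrichment.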